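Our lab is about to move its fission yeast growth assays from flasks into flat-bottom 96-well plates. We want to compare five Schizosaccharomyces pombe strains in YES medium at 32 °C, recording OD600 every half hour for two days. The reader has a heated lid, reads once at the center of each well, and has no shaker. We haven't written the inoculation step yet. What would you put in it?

Leaving flasks means that your sample will no longer be mixed, while one small area will have to speak for all of it. That works for a uniform layer. With scattered clusters, the answer changes according to which clusters occupy that area.

Budding yeast show this when seeded thinly. They settle into separate microcolonies, and replicate curves diverge even when founder numbers are nearly equal. Fission yeast also sink and cannot swim, so I suspect that they will do likewise, burying small strain differences in positional noise. Their size and shape differ, though, so the density needed may not carry over.

Write the step to produce a continuous lawn, and don't choose the inoculum from counting error alone. For budding yeast, log-phase cells near OD600 0.01 in 200 µL are a working start. Keep that volume and try your wild type at 0.001, 0.003, 0.01, 0.03 and 0.1, set with a standard spectrophotometer, in at least four wells each. Examine the floors after about a day, and again later if growth is slow. If my suspicion is right, the thinnest wells should show discrete colonies and the poorest agreement. Put into your protocol the lowest density that gives both complete, even coverage and overlapping curves.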